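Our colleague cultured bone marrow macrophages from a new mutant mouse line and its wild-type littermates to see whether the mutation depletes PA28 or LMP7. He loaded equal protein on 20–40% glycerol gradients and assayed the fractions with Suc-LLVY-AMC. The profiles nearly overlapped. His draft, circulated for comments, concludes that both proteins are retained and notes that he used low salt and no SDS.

The overlapping profiles do not support that conclusion. Although PA28 strongly activates isolated 20S cores, macrophage gradients can look much the same without it, even in low salt with no SDS. Nor do they establish that LMP7 is present, since β5 fills the vacancy and also cuts this peptide. Whether that exchange reduces, spares or boosts cleavage is disputed, and the reason remains unknown.

The essential revision is to probe lysate from every mouse for both PA28 and LMP7. PA28β is a reasonable marker, though it can overlook loss of the α subunit alone. Diminished PA28 alongside these normal peaks would indicate PA28 depletion. LMP7 should be judged solely by its band. Any claim about assembly should be checked on native gels probed for α4, Rpt6 and PA28β.

He should also repeat the gradients with a known knockout for each protein, expressing summed peak activity as a fraction of wild type and comparing any shift with replicate variation. Experience elsewhere is sparse and inconsistent, so he needs to see what his own preparation can detect.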